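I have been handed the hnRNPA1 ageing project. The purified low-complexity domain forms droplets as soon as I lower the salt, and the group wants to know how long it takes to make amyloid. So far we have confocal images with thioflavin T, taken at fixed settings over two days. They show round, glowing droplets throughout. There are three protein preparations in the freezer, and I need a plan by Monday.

My instinct is to wait for brighter droplets, but even fresh ones glow, probably because viscosity hinders the dye's rotation. They could look unchanged while fibrils accumulate, so I won't require brightening at all.

Instead, I'll record whole-well thioflavin fluorescence from mixing until it plateaus and subtract a dye blank. For each preparation, I'll report when the signal gets halfway from its fresh value to its plateau. I'll call that conversion only if electron microscopy shows unbranched fibrils that the fresh sample lacked. The confocal images will just document morphology.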